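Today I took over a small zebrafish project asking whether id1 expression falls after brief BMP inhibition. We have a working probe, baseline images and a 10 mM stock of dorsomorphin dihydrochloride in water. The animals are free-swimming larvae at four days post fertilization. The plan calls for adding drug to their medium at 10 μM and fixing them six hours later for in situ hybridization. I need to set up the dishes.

Is anything standing between the drug and the fish? This salt is reported to work much less well on late blastulae still inside their chorions, which is why I would dechorionate early embryos before dosing. These larvae are already swimming, though. They have hatched, so there is no chorion to remove, and ordinary bath treatment is appropriate. I will add 5 μL of stock to 5 mL of E3, give sibling controls the same volume of water, keep both dishes dark at 28°C, and fix after six hours.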